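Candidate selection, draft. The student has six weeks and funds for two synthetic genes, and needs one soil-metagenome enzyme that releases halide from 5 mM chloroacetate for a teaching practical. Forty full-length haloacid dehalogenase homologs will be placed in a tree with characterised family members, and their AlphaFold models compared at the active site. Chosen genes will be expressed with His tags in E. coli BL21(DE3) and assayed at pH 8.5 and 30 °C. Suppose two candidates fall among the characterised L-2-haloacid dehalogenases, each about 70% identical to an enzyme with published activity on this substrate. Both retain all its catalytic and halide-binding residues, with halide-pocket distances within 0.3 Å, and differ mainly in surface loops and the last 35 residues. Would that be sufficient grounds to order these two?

The evidence I'd lean on least is the 0.3 Å agreement. AlphaFold tends to give close homologs nearly the same pocket whether or not they are active, so a dead enzyme could look just as good. But your case hardly needs the models. Placement among characterised L-2-haloacid dehalogenases, 70% identity to an enzyme that turns over chloroacetate, and intact catalytic and halide-binding residues are strong evidence by themselves. The wider superfamily is full of phosphatases with the same fold and nucleophile, but that confusion arises at much lower identity.

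Could the differences change specificity? Loops can affect access and rate, but chloroacetate is tiny and achiral, and 5 mM leaves room for a mediocre Km. The last 35 residues might affect stability or assembly, yet in typical family members they lie beyond the catalytic residues, and much of the dimer contact comes from helices earlier in the chain. With full-length sequences, I see no specific reason to expect trouble there. These enzymes generally need no cofactor, express in E. coli and favour alkaline pH, so your conditions suit them. Insolubility remains possible, which is a good use for the second gene.

That leaves whether the student would recognise activity. A halide assay responds to chloride from any source, and the NaCl in a typical His-tag elution, or a Tris-HCl assay buffer, could mimic or swamp the 5 mM available from complete turnover. Spontaneous hydrolysis gives the same product, although it should be slow at pH 8.5 and 30 °C over a practical. These bear on how the assay is set up and give no reason to prefer other genes.

Yes, order these two. I'd put the chance that at least one works at roughly 90%, as a judgement. Exchange the purified proteins into a chloride-free assay buffer such as Tris-sulfate, and read the reactions against matched no-enzyme and no-substrate blanks.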